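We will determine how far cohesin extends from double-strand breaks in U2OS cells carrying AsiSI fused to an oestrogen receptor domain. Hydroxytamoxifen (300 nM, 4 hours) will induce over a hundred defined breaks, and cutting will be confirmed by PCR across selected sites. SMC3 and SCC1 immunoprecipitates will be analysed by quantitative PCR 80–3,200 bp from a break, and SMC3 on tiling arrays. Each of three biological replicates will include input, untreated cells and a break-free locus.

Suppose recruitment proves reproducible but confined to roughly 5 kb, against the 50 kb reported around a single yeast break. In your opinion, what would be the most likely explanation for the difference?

A narrow domain could reflect limited detection. The qPCR series ends at 3.2 kb, so the boundary rests on the arrays, where incomplete cutting and mixed cell-cycle stages could hide weak flanking enrichment. However, averaging over the cut sites represented should reveal a broad domain of substantial height. Dilution lowers the peak and flanks together, so it is unlikely to explain a reproducible tenfold contraction, although faint spreading remains possible.

The breaks also differ. The classic yeast experiment uses a persistent HO cut in G2/M-arrested cells, whereas many AsiSI breaks are rejoined and recut. This could limit accumulation, but four hours is enough for γH2AX to spread over hundreds of kilobases or more. Insufficient time for damage signalling is therefore a weak explanation.

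The likeliest explanation is a real difference in how cohesin is recruited in the two systems. In yeast, new loading follows the broad phosphorylated H2A domain and supports sister-chromatid repair. In human cells, which rely more on end joining and already carry abundant cohesin throughout interphase, additional cohesin probably accumulates mainly at the break itself, without coating the γH2AX domain. The 5 kb therefore describes local net recruitment, while pre-existing cohesin may still act much farther away.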